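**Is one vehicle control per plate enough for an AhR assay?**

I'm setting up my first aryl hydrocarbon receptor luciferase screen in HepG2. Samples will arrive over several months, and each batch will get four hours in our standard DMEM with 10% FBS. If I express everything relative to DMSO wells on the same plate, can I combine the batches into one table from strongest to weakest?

Only if those DMSO wells provide a dependable baseline, and in that medium they may not. There is a HepG2 AhR line in which unsupplemented DMEM, shielded from light ever since delivery, reads a couple of hundred to three hundred times higher than PBS. With 10% FBS, a variable share disappears, from about a third to virtually all. Your table could end up sorting batches by their background.

For the four-hour exposure, swap the medium for calcium- and magnesium-free PBS or 100% adult human serum. Either lowers the baseline and still supports induction. Put vehicle and a known agonist on every plate.

If you need to stay with medium, test it freshly added against either fluid for four hours, with both controls in triplicate, on two different days. It passes if its baseline is comparably low and its response good on both. Failing that, use whichever fluid reproducibly gives more induction.

For a new screen, I'd start in serum. Changing fluid can invert a ranking, so repeat in PBS and check CYP1A1 mRNA, then build your table from the rankings that hold.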